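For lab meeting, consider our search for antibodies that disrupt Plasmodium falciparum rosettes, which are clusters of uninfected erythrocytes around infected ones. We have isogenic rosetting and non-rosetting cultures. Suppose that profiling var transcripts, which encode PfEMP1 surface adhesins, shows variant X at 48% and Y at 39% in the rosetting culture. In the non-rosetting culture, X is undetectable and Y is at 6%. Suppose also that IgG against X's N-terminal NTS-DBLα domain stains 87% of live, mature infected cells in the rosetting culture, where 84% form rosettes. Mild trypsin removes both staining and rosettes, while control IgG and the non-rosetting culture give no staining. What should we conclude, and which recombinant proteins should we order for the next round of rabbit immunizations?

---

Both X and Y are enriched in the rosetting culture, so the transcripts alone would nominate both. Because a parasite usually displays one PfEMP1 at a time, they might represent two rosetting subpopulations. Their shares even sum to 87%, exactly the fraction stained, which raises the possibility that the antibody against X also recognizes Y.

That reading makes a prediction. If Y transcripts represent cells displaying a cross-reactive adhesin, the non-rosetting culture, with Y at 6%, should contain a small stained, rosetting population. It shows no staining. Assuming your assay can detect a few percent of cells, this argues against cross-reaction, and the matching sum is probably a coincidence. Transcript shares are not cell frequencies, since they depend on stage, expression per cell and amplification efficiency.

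Could Y instead mediate rosetting on the very cells that stain for X? With 87% stained and 84% rosetting, at least 71% do both, leaving little room for a separate Y population. But staining for X says nothing about what else a cell carries. Co-display would be unusual, yet it would explain two similarly abundant, jointly enriched transcripts in a culture where nearly every cell stains for one. Selection for rosetting would then enrich a passenger along with the adhesin.

Do the controls tell those roles apart? Trypsin could strip both proteins, and the negative staining controls establish only specificity. X's absence from the non-rosetting culture fits either role. Y's 6% there does not exclude it, because a minor transcript need not yield enough surface protein for noticeable rosetting.

I conclude that X is probably on most rosetting cells, but the adhesin remains unassigned. Order NTS-DBLα, the usual erythrocyte-binding region, from both X and Y, and immunize separate rabbits in the same round. One extra construct costs far less than a second campaign.

Compare the proteins for binding to uninfected erythrocytes, and titrate both IgGs for rosette disruption at 0.1–100 µg/ml against control IgG. Assign the adhesin only when surface staining, binding and disruption agree.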